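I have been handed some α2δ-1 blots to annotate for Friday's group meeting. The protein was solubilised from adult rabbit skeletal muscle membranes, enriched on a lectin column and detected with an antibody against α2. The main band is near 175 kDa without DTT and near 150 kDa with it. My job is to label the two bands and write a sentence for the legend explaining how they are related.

Can I read this drop as loss of δ? That inference is unsafe for soluble, C-terminally truncated α2δ-1 secreted from HEK293 cells, which can migrate faster after reduction while remaining mostly uncleaved. With such a construct, I would want evidence about its C-terminus and intact mass.

This sample came from muscle membranes, though. It is the native, membrane-anchored subunit, which is normally cut into α2 and δ and held together by disulphides. Its two-chain structure is established independently of this gel, and the bands are where I would expect them. The ordinary interpretation applies, and annotating it requires no additional experiment.

I will label the upper band as disulphide-linked α2δ-1 and the lower band as α2. I will give the sizes as apparent, since glycoproteins do not migrate strictly according to mass. No small band is expected on these blots, because the antibody does not recognise δ.

My legend will read: "Native α2δ-1 shifts from approximately 175 to 150 kDa on reduction, consistent with release of the disulphide-linked δ chain."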